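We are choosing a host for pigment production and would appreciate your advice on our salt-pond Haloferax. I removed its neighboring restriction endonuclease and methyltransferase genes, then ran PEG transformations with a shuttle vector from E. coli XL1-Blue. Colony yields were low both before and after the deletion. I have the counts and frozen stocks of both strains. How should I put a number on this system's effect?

Build an endonuclease-only mutant, then divide its transformants per microgram by the parent's, using unprotected vector. That is your number. Removing the methyltransferase as well may have derepressed a methylation-dependent nuclease, hiding the benefit of the deletion.

To check this possibility, transform all three strains with vector from E. coli, the parent and your existing mutant. Suspect a substitute barrier if that mutant strongly prefers its own DNA to the parent's. Restoring its methyltransferase during growth before transformation should then help only methylated DNA, compared with an empty-vector control.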